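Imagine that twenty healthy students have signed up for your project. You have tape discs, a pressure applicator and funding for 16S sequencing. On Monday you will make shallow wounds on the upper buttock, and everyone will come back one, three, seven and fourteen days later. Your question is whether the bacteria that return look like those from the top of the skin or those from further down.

Where would you get your sample of "further down"? Most people would swab the wound they have just made. But think about what left on the tape. After roughly fifteen strips, so few bacteria remain that qPCR can't detect them. Sequence that swab and you may be profiling your reagents. Every later sample will look distant from it, however well the skin recovers.

So remember ten for the reference and fifteen for the wound. On one buttock, give each student three patches, with zero, five and ten strips. Swab each just once, because swabbing could itself remove or mix bacteria. On the other buttock, make four wounds of fifteen strips each, and use a new one at every visit. Then plot weighted UniFrac distances to that student's own surface and ten-strip samples, and show me both curves.

Should you trust those counts? The evidence is slim, and other groups' findings vary. Before Monday, run qPCR at all four depths, and take the deepest one that reliably clears your air blanks as your reference.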